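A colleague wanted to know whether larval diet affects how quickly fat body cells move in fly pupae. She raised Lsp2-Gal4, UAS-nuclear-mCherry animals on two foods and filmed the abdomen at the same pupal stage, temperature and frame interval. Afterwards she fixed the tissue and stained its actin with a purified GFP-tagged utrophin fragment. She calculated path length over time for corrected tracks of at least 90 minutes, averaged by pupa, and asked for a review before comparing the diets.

Her analysis can go ahead as planned. Utrophin would be a concern if the living cells had expressed it. Under Lsp2-Gal4, Utrophin-GFP slows pupal fat body cells, probably by stabilizing the actin that has to rearrange during contractile waves. Expressed GMA-GFP also disturbs speed, without comparable visible defects, so attractive images cannot clear a live label. LifeAct-GFP is preferred for such work because it leaves speed without significant change.

Here the utrophin fragment first touched the cells after they had been filmed and fixed. It could not have influenced their movement, and repeating the movies with different reporters would add nothing to the diet comparison.

She should plot one mean speed per pupa and report the difference between diets with a confidence interval, accounting for rearing vial where pupae shared one. Her matching of region and frame interval removes two common sources of spurious speed differences. The methods should say plainly that the actin probe was applied after fixation, so that readers do not mistake it for a transgene.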